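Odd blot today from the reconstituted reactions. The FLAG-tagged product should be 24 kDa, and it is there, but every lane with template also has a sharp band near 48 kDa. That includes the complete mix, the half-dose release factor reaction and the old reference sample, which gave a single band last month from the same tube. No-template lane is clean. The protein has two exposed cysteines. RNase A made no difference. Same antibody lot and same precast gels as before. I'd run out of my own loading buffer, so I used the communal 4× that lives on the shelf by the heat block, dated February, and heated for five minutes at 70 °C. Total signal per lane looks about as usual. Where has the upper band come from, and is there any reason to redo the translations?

The upper band is almost certainly a disulfide-linked dimer of your protein, and I see no reason to redo the translations. It is twice the expected mass, you have two exposed cysteines, and the reference sample has acquired it too, which points to sample preparation. The communal buffer is the likely culprit, since DTT oxidises and mercaptoethanol both oxidises and evaporates on a warm shelf. Check the label as well, because many commercial 4× buffers come without reductant.

Rerun the samples with fresh DTT at 50 to 100 mM final, or mercaptoethanol at 2.5 to 5%, and heat for ten minutes at 70 °C. If you only have material already in loading buffer, add the reductant directly and reheat. For a clean test, run the reference in the communal buffer with and without fresh DTT, leaving a blank lane between them because reductant diffuses sideways. The 48 kDa band should collapse into the 24 kDa band.

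If some survives, try newly made loading buffer and five minutes at 95 °C, provided the protein isn't prone to aggregating on heating. The cysteines can also reoxidise during the run, particularly in Bis-Tris gels, so add the manufacturer's antioxidant to the cathode buffer if that is what you use. For a stubborn band, reduce with 10 mM DTT, then alkylate with 40 to 50 mM iodoacetamide at about pH 8 for 30 minutes in the dark before loading.

Peptidyl-tRNA would have shifted with RNase A, and readthrough would not appear in an old, previously clean sample. The usual total signal also fits the same amount of product divided between two bands. I would use the rerun for any comparison of release factor doses, since monomer and dimer may transfer differently.

When you replace your buffer, make it without reductant and keep single-use aliquots of 1 M DTT at −20 °C to add on the day.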